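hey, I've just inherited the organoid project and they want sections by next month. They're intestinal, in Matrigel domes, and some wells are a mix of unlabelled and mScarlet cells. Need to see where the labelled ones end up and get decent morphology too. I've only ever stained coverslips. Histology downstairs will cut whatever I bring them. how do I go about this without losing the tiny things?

I'd fix them, concentrate them in a small gelatin block and ask for frozen sections. That keeps mScarlet fluorescent without an antibody, and the staining is much like your coverslips. Try a spare well this week, and photograph the wells live first as a record of where the red cells are.

Pool three or four domes per condition. Most losses come from sticking to plastic, so coat tubes and cut-off tips with 1% BSA. Lift the domes gently into cold Cell Recovery Solution and leave on ice for 30 to 60 minutes to remove the Matrigel. Let the organoids settle, or spin at about 100 g for two minutes, always leaving a little liquid behind. Fix in 4% PFA for 30 to 60 minutes at room temperature, wash in PBS and leave in 30% sucrose overnight at 4°C, in the dark. They may float in sucrose, so check before removing it.

Transfer them into 7.5% gelatin with 10% sucrose in PBS at 37°C, using a small drop in the bottom of a cryomould. Chill until set, trim to a cube, surround with OCT and freeze in isopentane cooled with dry ice. A dab of tissue marking dye beside the organoids shows histology where to aim. Ask for serial 10 µm sections on charged slides, collected from the start, since trimming can take the whole sample.

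Clear the gelatin with PBS at 37°C, stain with DAPI and 488 or 647 phalloidin, and use an aqueous mountant. Get H&E on a neighbouring slide, and use an unlabelled well to set background. Score several organoids across different wells, since one slice can miss a labelled patch.

If morphology disappoints, set fixed organoids in HistoGel or 2% agarose for paraffin. Strongly expressed mScarlet can stay visible after processing, so first dewax, rehydrate, mount with DAPI and image, skipping heat retrieval, which can destroy what remains. Survival varies between samples and labs, so check an adjacent section with an anti-RFP antibody validated for mScarlet, and rely on that if the native signal is weak or misses cells. If you have a confocal, keep some whole too, as that shows position in 3D best.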